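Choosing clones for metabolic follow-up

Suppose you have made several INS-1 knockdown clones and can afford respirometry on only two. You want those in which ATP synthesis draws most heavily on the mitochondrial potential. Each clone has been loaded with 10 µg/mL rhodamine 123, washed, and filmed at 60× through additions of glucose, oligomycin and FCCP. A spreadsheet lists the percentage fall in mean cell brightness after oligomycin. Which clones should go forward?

A ranking taken straight from the spreadsheet could select the clones whose mitochondria dim most, whatever their potential. Quenching is supposed to hold mitochondrial fluorescence constant, but oligomycin can lower it. Because mitochondria outshine the cytosol at least tenfold, a 5% dimming can resemble the loss of half the cytosolic dye.

Return to the movies before choosing. Spatially high-pass filter them to isolate mitochondria, make a maximum projection over time, and outline nuclear areas that mitochondria never enter. Measure these areas in the unfiltered, background-subtracted frames and divide by baseline. This signal follows cytosolic dye, so it falls with hyperpolarization and should rise with FCCP. Plot the filtered mitochondrial signal beside it. A clone whose mitochondria and whole cells dim while its nuclei stay level has shown no evidence of hyperpolarization.

Even nuclear responses give only a provisional shortlist, since their size depends on mitochondrial content and starting potential. Confirm the order with calibrated, nonquenching TMRM. Remember, too, that a clone with no response may be making ATP at a potential already near its maximum.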